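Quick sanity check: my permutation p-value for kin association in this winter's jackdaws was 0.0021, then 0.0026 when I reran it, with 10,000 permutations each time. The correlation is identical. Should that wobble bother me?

No, that wobble is just what you should expect. The correlation is calculated from your real data, so it stays fixed, while the p-value comes from a fresh random set of shuffles each time.

In effect, about 21 of the 10,000 shuffles were at least as extreme as your result on the first run, and about 26 on the second. A count of that size has a standard deviation of about five, which gives a Monte Carlo standard error of roughly 0.0005 on the p-value. Most reruns should therefore land between about 0.0014 and 0.0033, and your conclusion is the same anywhere in that range.

For the write-up, I'd do the following:

- Set and record a random seed, using set.seed() if you're in R, so that the script returns the same number each time.
- If it's cheap to run, do one final version with 100,000 permutations and report that. The error will shrink to about 0.00015, although 10,000 is already enough here.
- Give the p-value to three decimal places, alongside the correlation, the number of permutations and what was shuffled.

This sort of variation only matters when the p-value is within a few standard errors of your significance threshold. Yours is far below 0.05, so you can carry on.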